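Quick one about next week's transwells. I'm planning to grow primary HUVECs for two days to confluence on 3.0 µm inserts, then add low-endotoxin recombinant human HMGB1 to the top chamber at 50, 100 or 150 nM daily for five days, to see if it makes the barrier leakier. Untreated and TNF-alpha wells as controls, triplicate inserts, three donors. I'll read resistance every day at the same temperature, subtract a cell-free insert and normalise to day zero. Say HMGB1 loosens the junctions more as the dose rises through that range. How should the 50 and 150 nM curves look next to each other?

Let's put days along the bottom and resistance relative to day zero up the side, then ask what else could move the lines. First we have the protein. At about 25 kDa, our doses are roughly 1.25 to 3.75 µg/ml. Could we just be killing cells? A few holes can short-circuit a monolayer, but HMGB1 in this range generally activates endothelium without much killing, and low endotoxin removes an obvious source of injury. We should replace the medium at each dose so that protein and storage buffer don't accumulate, and an endpoint viability stain can confirm coverage.

Next we have the membrane. HUVECs can crawl through 3.0 µm pores and colonise the underside over a week, which a cell-free blank cannot correct for. A second layer would add resistance and could blunt the response. To reverse our ranking, though, it would have to grow preferentially at the high dose and outweigh the loosening above. Drift and a smaller gap are more likely. Since nothing needs to migrate here, 0.4 µm inserts would avoid this, or we can inspect the underside at the end.

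Then we have the electrodes. HUVEC resistance is low, roughly 10 to 30 Ω·cm² after subtraction, so small placement errors matter. That can blur neighbouring doses but shouldn't systematically swap them, particularly if we read before each medium change.

So we draw both curves starting at 100%, with 150 nM falling further and probably separating from untreated earlier. The 50 nM curve should decline more gently, lying between untreated and 150 nM, with 100 nM between the two doses. We shouldn't expect three times the drop for three times the dose, and the curves may level off. We judge each against the same day's untreated wells, with TNF-alpha showing that a fall is detectable.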